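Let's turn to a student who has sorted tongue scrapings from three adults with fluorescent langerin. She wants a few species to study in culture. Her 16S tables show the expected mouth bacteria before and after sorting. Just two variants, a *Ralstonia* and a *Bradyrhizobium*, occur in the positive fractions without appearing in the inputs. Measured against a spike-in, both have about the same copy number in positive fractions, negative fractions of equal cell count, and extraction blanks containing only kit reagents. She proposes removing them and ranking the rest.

Is she right? Remember when that deletion costs you something. A sorter can collect binding cells so rare that the input sequencing missed them, and it will do so whether or not they belong in the donor. You would then see a taxon recurring in the positive fractions above its level in the controls, and you would culture it however odd its name looked.

Now look at her blanks. They contain just as much of both variants, and they never went near the sorter. The negative fractions match too. Reagent DNA explains these reads, which show up after sorting because there is so little sample DNA to compete with them. She is right, and she can remove both and carry on.

First, she keeps the variants seen in all three inputs and above 0.1% in at least two. For each person, she multiplies the proportion of events that were langerin-positive by the variant's relative abundance in the positive fraction, then divides by its relative abundance in the input. That is f × p / u, her estimate of binding probability. She ranks the three-person means and makes sure they aren't simply following input abundance.

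Next, she cultures the top candidates. She chooses by sequence variant, because relatives within a genus can behave differently. If a variant fits two species, she grows both.

Then she goes back to the cytometer with the original langerin concentration and a titration around it, plus unstained and detection-antibody-only controls. What should convince you? The signal has to fall with 20 µg/mL mannan, which competes for the lectin, and also with 10 mM EGTA, which takes away the calcium it needs. Staining that survives blocking is nonspecific. And if a culture doesn't stain at all, she leaves that question open, because strain and growth conditions alter surface sugars.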